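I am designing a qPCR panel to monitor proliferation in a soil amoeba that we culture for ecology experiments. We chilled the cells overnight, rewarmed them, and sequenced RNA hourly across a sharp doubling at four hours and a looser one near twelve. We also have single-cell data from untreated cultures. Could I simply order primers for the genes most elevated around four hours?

You could end up with a panel that reports growth-phase cells as dividing. Division transcripts often crest before cells split, and the first cycle after chilling may lack much of the usual program. Choose genes that peak shortly before the second doubling and significantly exceed their level in the growth period after the first. This advice comes from sparse Dictyostelium evidence, so establish your own hours: find when the markers of your untreated dividing and growing clusters peak in the series, and set both windows accordingly before ordering.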